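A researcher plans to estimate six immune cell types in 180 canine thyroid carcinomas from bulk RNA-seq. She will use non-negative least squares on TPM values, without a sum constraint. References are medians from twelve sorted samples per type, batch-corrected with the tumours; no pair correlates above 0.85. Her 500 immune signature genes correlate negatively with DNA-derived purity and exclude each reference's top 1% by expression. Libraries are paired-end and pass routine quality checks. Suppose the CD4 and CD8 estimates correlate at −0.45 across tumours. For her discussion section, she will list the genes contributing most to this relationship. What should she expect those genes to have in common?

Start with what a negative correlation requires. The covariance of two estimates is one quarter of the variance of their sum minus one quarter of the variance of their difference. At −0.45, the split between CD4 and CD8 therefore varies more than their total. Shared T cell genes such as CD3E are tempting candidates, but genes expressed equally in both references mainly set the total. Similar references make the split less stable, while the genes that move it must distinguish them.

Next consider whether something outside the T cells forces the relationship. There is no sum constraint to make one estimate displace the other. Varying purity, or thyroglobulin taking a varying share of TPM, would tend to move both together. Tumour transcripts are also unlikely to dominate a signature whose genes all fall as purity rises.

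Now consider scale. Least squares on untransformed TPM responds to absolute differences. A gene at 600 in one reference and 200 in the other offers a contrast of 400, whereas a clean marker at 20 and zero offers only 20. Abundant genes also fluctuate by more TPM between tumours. Does her trimming remove the genes that are largest in the data being fitted? It ranks them only in sorted cells. A gene can be moderate there yet enormously induced within a tumour, and if infiltrate or stroma produces it, it still passes the purity filter. No mixture of the references will match such a value, and a residual ten times the usual size counts a hundred times as much. The fit will raise whichever T cell profile better accommodates that gene and lower the other to keep the shared genes in balance. As these extremes vary between tumours, the estimates move oppositely.

She should therefore expect a few genes that are extremely highly expressed in the tumours while unremarkable in the references. This is a likely artefact, though the correlation alone cannot prove it. Before interpreting or merging the subsets, she should find each tumour's most expressed signature gene, remove that whole set from tumours and references, and refit, repeating while a marked anticorrelation remains. If it fades after few genes are lost, with the subset markers still present, her list belongs in a description of fitting error.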